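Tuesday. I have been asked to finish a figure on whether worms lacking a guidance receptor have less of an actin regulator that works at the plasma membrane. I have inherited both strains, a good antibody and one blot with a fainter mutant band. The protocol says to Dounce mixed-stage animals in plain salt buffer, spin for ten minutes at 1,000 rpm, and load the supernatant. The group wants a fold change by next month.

I need to know what that spin removes. Without detergent, membranes can sediment even at this speed, and a mutant that pellets more regulator could appear to have lost half. Repeating the protocol would only repeat the bias.

My fold change will come from whole animals boiled in SDS buffer and never cleared. I will also keep the Dounce pellets, make each up to its supernatant's volume, and blot equal volumes. If pellet/(pellet + supernatant) rises in the mutant while the total holds, the figure should say that the protein has moved.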